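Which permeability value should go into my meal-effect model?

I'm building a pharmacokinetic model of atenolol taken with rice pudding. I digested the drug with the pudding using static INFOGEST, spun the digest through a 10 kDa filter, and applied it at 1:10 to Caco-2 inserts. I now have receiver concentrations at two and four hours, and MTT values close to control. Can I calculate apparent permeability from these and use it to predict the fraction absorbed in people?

Best answer: I wouldn't use those values yet. Even with the intact enzymes gone, a 10 kDa filtrate at that strength can cause a steep fall in transepithelial electrical resistance (TEER), usually without affecting MTT. Atenolol crosses a tight monolayer slowly, so extra leakage could substantially inflate your prediction.

The main fix is a 3 kDa cutoff, which generally keeps the barrier intact at 1:10. It may hold back small bile micelles and active enzyme fragments, though that explanation is untested. Repeat the work as follows.

1. Run a water digest beside the pudding and treat the two alike throughout.
2. When the intestinal phase ends, spin at 4,500 × g for 10 minutes at 4°C.
3. Put the supernatant through a 3 kDa unit at 4,000 × g for 60 minutes at 4°C. Assay atenolol before and after to detect losses.
4. Sterile-filter at 0.22 µm and keep at −80°C.
5. Make a 1:10 dilution in DMEM without serum or phenol red, and add it to washed monolayers.
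6. Record TEER immediately before and after exposure, with medium-only inserts to account for handling. Test two and four hours separately, because passing at one time does not guarantee the other.
7. Work out 100 × (treated after / treated before) / (control after / control before). Accept a condition only when this is at least 80% and viability is at least 80% of control.

If water fails, digestive fluid components are the likely cause. If just the pudding fails, look to the food. Both call for more dilution. Don't try 1:5 without a separate test, as only some foods are tolerated there.

For conditions that pass, divide the transport rate by insert area and measured donor concentration to get your apparent permeability. Support for this preparation is thin and other labs' experience is mixed, so let your own pilot decide what enters the model.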